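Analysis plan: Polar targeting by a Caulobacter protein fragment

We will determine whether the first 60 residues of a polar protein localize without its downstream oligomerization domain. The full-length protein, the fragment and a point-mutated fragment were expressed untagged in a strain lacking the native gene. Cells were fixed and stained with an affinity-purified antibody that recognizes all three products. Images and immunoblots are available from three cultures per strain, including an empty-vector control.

Sufficiency will be assessed directly from the existing images. Truncation mapping can mislead when a fluorescent fusion partner, such as mCherry, weakly self-associates and substitutes for the deleted oligomerization domain. That situation calls for matched monomeric and dimerizing tags. Here the proteins carry no tag, and antibody was added only after fixation, so neither could have paired the fragment in living cells. No additional constructs are needed.

We will conceal strain identities, set the detection threshold from the empty-vector images, and score about 100 cells per culture. The outcome will be the fraction of cells with a polar focus. Each culture will count as one replicate, and we will show all three values with their mean. Immunoblots will be checked for intact products at comparable abundance, so that degradation is not mistaken for a targeting defect.

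If the fragment is consistently polar above background, we will report it as sufficient for localization at the expression level tested. A diffuse point mutant will indicate that the altered residue is required. We will draw no conclusion about the fragment's own oligomeric state or its function.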